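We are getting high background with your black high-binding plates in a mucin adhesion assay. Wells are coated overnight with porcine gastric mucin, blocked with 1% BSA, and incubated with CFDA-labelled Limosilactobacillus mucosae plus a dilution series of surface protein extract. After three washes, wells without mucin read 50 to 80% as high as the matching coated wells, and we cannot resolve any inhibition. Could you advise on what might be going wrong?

The most likely cause is that the bacteria are sticking to the plastic or the BSA. High-binding polystyrene is difficult to block completely, and proteins in your extract may adsorb to it and provide further attachment sites.

To separate the causes, run one plate of coated and uncoated wells with buffer alone, labelled bacteria, bacteria plus your highest extract dose, and supernatant from the labelled suspension. Then apply whichever fix matches the result.

- If bacteria alone give high readings without mucin, blocking is the problem. Compare your BSA with 1% casein and a protein-free blocker for two hours at room temperature, and try 0.05% Tween 20 in the washes. Choose the best ratio of coated to uncoated signal, since these can also reduce real binding.
- If extract raises the background, it is probably coating the wells or aggregating the bacteria. Preincubate it in the blocked wells for an hour, then rinse before adding bacteria. Dialyse out any LiCl and spin down precipitate first.
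- If replicates scatter widely, suspect clumps or incomplete washing. Check the suspension by microscopy, use an OD600 of about 0.1 to 0.25 for one hour, and wash five times with 200 µl.
- If supernatant wells read high, free dye is carrying over. Wash the bacteria three times after labelling and use them promptly.
- If buffer wells read nearly as high as the rest, the signal is too weak. Read from the top at about 485 nm excitation and 520 nm emission, and check labelling with a dilution series of bacteria.

Weak mucin binding would also narrow the difference, so try coating at 0.1 to 1 mg/ml and include a known mucus binder such as L. rhamnosus GG. Aim for coated wells at least three times above uncoated before repeating the inhibition series.

If the background persists, try a medium-binding plate, confirming mucin retention with a labelled lectin such as wheat germ agglutinin.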